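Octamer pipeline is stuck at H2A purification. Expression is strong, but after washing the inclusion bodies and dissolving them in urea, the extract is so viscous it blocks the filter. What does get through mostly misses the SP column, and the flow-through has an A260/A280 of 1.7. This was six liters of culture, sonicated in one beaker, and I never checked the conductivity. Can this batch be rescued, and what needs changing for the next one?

Yes, it is very likely rescuable. The viscosity and A260/A280 point to DNA carried through with the inclusion bodies, probably because one large beaker never sonicated properly. DNA binds H2A and carries it past the SP resin. Excess salt could be contributing, so measure the extract's conductivity against your loading buffer, check the pH, and confirm on a gel that the H2A is in the flow-through.

Pool that with the unfiltered extract and sonicate on ice in 30 to 40 mL portions until it drips like water. Spin at about 30,000 g for 30 minutes, then dilute or dialyze to match a buffer of 7 M urea, 20 mM sodium acetate pH 5.2, 200 mM NaCl, 1 mM EDTA and 5 mM mercaptoethanol. Load through a generous Q column upstream of the SP to trap the DNA, wash, remove the Q, and elute with a gradient to 1 M NaCl. Try a few milliliters first. If the flow-through is now low in DNA but still contains H2A, drop to 100 mM NaCl. Use fresh, deionized urea and keep it cool to limit carbamylation.

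If H2A stays with the DNA, add NaCl to 1 M to separate them and run Sephacryl S-200 in the same high-salt urea buffer, then desalt and return to SP. That works best on DNA you haven't sheared heavily, so hold some extract back until the pilot succeeds.

Next time, resuspend in about 25 to 30 mL per liter of culture and sonicate in small portions, or use a pressure homogenizer. Digest for 30 minutes with Benzonase at about 25 U/mL and 2 mM magnesium, without EDTA, before pelleting. Wash twice with 1% Triton X-100 and twice without, including 1 M NaCl in one wash and fully dispersing the pellet each time. Don't add urea while the pellet is still stringy, and pool the final fractions by gel, since H2A absorbs weakly at 280 nm.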